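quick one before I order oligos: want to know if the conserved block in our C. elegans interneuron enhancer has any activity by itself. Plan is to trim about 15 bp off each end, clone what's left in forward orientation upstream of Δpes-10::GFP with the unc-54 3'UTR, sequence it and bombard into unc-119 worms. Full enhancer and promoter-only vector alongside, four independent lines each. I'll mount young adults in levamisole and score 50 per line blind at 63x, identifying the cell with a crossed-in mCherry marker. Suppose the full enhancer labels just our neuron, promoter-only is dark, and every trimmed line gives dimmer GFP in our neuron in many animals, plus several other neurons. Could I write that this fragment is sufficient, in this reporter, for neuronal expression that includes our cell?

Green light in the marked neuron could come from something other than the fragment's activity, so I am picturing what an inert fragment would give. The Δpes-10 promoter can respond to nearby sequences, and the vector and unc-54 3'UTR can contribute background expression. However, your promoter-only lines share those parts and are dark. Bombardment could place a construct beside a neuronal enhancer, but that would hardly put GFP in the same cell in all four independent trimmed lines while sparing every control.

Because the signal is dim, I also consider autofluorescence and bleed-through from mCherry. Adult autofluorescence comes mainly from gut granules, which should be distinguishable from a neuronal cell body at 63x. Bleed-through, or activation of the reporter by the marker transgene, should also appear in the promoter-only animals carrying that marker. Crossing it in avoids mixing its regulatory sequences into the same array, and it gives you a sound way to tell your neuron from its green neighbours.

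Trimming creates new junctions, which could accidentally form a binding site. That is possible in any reporter, but a chance site that happens to drive expression in the parent enhancer's own neuron is much less plausible than retained activity. The weaker signal could reflect lost activating sites or copy number, and the extra neurons could reflect lost repression. Those uncertainties would matter if you claimed that the fragment reproduces the enhancer's strength or specificity, or that the removed ends contain repressor sites. Your sentence claims none of those things. Expression in many rather than all animals is also compatible with sufficiency, since weak reporters often hover around the detection limit.

Yes, with those results you could write that the fragment is sufficient, in this reporter, for neuronal expression that includes your cell. I am quite confident in that reading, because the risk of an artefact producing this pattern is low and your wording stays within what the comparison shows. Go ahead and order the oligos as planned.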